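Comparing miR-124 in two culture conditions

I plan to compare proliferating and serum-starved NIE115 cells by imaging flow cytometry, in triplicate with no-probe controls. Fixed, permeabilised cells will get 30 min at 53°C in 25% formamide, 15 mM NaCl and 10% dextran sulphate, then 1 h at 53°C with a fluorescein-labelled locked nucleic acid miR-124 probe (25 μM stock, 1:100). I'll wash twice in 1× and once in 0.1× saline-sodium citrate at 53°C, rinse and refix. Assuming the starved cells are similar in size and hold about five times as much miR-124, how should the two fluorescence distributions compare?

Following the miR-124 through your protocol, the first place to lose it is during permeabilisation and the warm incubations, since short RNAs are imperfectly fixed. That would dim both samples, but erasing the difference would require starved cells to retain only a fifth as much proportionally. This is unlikely with identical handling.

The remaining RNA then meets about 250 nM probe, which should be in excess. Some probe could stick to unrelated RNA or protein, and your no-probe control measures only autofluorescence. However, formamide, low salt and the 53°C wash in 0.1× saline-sodium citrate strongly favour the matched locked nucleic acid duplex. Residual sticking should be similar in cells of similar size, and would have to be several times the specific signal to hide the shift. A scrambled probe would measure it if you need a quantitative ratio.

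After refixation, the camera adds the retained probe's fluorescence to that background. I expect the starved distribution to lie clearly to the right, probably with some overlap and a median ratio below five. For illustration, background equal to the proliferating cells' specific signal would turn a fivefold difference into a threefold one. Your plan should show the increase, though it will probably understate its size.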